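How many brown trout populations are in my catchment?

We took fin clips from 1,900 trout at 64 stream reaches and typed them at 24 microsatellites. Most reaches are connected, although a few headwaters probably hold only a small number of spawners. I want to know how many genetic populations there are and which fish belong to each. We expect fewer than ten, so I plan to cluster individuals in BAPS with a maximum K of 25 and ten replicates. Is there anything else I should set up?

Best answer: You may need a maximum in the hundreds. That setting also controls how finely BAPS divides the fish when its search begins. With 1,900 trout, a small, slightly distinct headwater population can start inside a large cluster and never be pulled out. All ten replicates can make the same mistake.

Give yourself a score to beat. Run clustering of groups, with reaches as the groups, about ten times at K = 30, and save the highest log marginal likelihood (logML). Any partition of reaches is also a partition of fish, so the scores are directly comparable if the fish, loci and model are identical.

Now cluster individuals. A best logML below the saved one proves that the search missed a better answer. Try maxima of 100, 300, 500 and 800, with replicates, continuing until the score reaches or passes that benchmark and stops rising. If your version permits, also start a search from the best reach partition.

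Keep the top-scoring result, compare membership between the routes, and report your maxima and both scores. Check small clusters for siblings before calling them populations.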